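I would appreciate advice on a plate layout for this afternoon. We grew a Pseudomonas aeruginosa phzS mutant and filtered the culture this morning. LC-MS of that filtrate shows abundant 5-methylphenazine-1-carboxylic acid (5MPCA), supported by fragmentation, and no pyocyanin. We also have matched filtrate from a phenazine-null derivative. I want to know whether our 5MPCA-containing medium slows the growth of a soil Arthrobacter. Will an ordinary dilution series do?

Yes, use the filtrate you have. The source becomes a problem when someone assumes that disrupting phzS guarantees 5MPCA, because overnight supernatants from such mutants can contain very little. The remedy then is E. coli expressing phzA-G, phzM and a late-frameshifted phzS. Findings differ among laboratories, which is why each preparation needs checking. You have measured the compound in the very batch you will test, so you have no reason to change producers.

Lay out twofold dilutions beginning with undiluted filtrate. Beside each, put the same dilution of phenazine-null filtrate to account for depleted nutrients and other secretions. Include fresh-medium growth controls, along with uninoculated blanks to correct for pigment. Inoculate replicate wells equally, keep the plate well aerated and follow optical density.

Compare the two filtrates at each dilution. Describe any additional inhibition as an effect of the phenazine-containing mixture, since 5MPCA forms red derivatives spontaneously and its precursor may also be present. Then repeat with independent cultures, giving each the same LC-MS check.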